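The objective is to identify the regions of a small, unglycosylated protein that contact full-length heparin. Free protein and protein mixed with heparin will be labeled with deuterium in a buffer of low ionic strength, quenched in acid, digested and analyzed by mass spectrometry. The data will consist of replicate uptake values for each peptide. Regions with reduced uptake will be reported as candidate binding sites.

The starting condition will be five proteins per chain, labeled for 30 seconds. Saturation will not be the default, since even matching heparin to protein mole for mole can obscure the site through protein-wide protection and severe peptide loss. Because laboratories' results disagree, coverage and uptake will first be compared at 5:1, 2:1 and 1:1 against free protein. If 1:1 preserves coverage and confines protection to distinct regions, conventional ratios will stand. If protection spreads or peptides vanish as heparin rises, mapping will proceed from 5:1.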